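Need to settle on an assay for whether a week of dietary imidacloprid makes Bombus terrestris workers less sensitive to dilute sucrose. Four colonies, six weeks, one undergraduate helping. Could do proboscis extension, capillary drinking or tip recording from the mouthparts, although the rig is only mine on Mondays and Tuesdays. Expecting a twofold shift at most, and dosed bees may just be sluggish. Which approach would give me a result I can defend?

I'd use capillary drinking with individual, freely moving bees. It can run all week, an undergraduate can learn it quickly, and you can score what a bee does after contacting the solution, which helps separate sensitivity from sluggishness.

Split each colony's workers between control and dosed cages, with at least three cages of five per treatment per colony, giving 120 bees. Use one field-realistic dose, such as 5 ppb in syrup, protected from light, with matched solvent in controls. Record consumption and deaths, and stagger starts so that every bee is tested on day seven.

Starve bees for two to three hours, then offer water and roughly 10, 30, 60, 120 and 250 mM sucrose in ascending order, with water between. Limit each offer to a few microlitres to avoid satiation. Film the trials and score acceptance after confirmed contact, blind to treatment. Finish with 1 M sucrose. A shifted curve with normal drinking at 1 M supports reduced sensitivity, whereas poor drinking there too suggests motor or appetite effects. Report those failures by treatment.

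Spend week one centring the concentrations on your controls' threshold, weeks two to five dosing and testing, and keep week six spare. Fit a binomial mixed model with bee and cage as random effects and colony as a fixed block. Report the ratio of concentrations giving 50% acceptance, with its confidence interval. Simulate power from the pilot, since shifts well below twofold could be missed.

Proboscis extension is the fallback if bees won't sample the capillaries, but harnessed bumblebees often respond poorly to dilute sugar, and sluggishness looks like failure to taste. Tip recording is better if your claim is specifically about taste neurons, but twelve rig days is tight and it would miss effects in the brain. Without it, describe your result as reduced behavioural responsiveness to sucrose.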